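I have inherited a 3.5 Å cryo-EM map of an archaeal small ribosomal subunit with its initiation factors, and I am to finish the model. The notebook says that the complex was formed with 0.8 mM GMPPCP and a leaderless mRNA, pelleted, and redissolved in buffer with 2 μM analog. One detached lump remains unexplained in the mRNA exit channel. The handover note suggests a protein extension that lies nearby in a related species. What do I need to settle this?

Maps like this come from particles that are bathed in concentrated reagents and only later moved into a dilute buffer. A leaderless message leaves the exit channel bare, with stacking surfaces and basic residues that could catch a free nucleotide and keep it through the spin. If I consult only the last buffer and the related structure, I will overlook that candidate.

I will therefore start by listing every reagent at its peak concentration, which puts GMPPCP down as 0.8 mM. The sample really contained about C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. Supposing f were 0.03, I would have 26 μM instead of 2 μM. Nor can I dismiss binding with C/(C + Kd), since I know neither the affinity nor whether equilibrium was reached.

Next I will mark the positions that a leader would have covered, and size the lump against a well-resolved nucleotide. A triphosphate is about 0.5 kDa, while a 70-residue domain is about 8 kDa and should show secondary structure. If the lump proves that large, or joins a chain, I will try protein or RNA first.

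Otherwise GMPPCP goes in first, even though the factor's own pocket is filled. I want to see a flat, stacked base and phosphates near basic residues or magnesium. I will then try the other additives and ions, refining each against one half-map and judging it against the second.

The extension remains a candidate only if that particular segment is conserved. I will also filter related maps to the same resolution, expecting the lump only where analog was supplied and the channel was bare.

This kind of retention is only tentatively supported, so I will request a preparation with the analog omitted or replaced. If the fit survives, I will write "consistent with GMPPCP, probably from reconstitution at 0.8 mM" and propose no mechanism. If it is ambiguous, I will leave it unbuilt.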